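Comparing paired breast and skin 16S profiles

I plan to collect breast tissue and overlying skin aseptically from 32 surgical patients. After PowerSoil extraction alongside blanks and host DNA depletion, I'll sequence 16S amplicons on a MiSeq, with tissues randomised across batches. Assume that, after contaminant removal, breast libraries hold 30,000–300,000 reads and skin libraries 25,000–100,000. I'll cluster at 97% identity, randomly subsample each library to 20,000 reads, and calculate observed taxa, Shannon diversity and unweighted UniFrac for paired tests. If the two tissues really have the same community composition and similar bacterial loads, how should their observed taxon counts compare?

The obvious imbalance is depth, since your breast libraries run up to three times larger at the top end. Random subsampling removes that advantage, because 20,000 reads drawn from 300,000 have the same expected composition as 20,000 drawn from 25,000. A taxon at 0.01% contributes about two reads and is detected roughly 86% of the time in either case. Every library clears your threshold, so no pairs are lost.

Template could run out before reads do. If a reaction starts with only a few hundred or thousand 16S copies, those molecules limit observed richness. With similar loads and the same processing, however, that limit should be similar in both tissues. It would take substantially different recovery to separate them, and nothing here indicates that. Spurious clusters from sequencing errors also arise at about the same rate per retained read, provided you apply any minimum-count filter after subsampling.

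The observed taxon counts should therefore be about equal, with paired differences scattered around zero and no systematic excess in breast tissue. Both may underestimate total richness, and chance detection of rare taxa will leave unweighted UniFrac distances above zero even for identical communities.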